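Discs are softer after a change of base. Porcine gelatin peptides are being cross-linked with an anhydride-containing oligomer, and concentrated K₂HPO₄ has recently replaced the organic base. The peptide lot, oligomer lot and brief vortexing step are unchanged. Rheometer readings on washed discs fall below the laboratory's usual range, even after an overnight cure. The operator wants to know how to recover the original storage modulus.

The usual routine combines all three stocks at once, which lets cross-linking begin while a phosphate-induced precipitate is still present. The network sets unevenly, and extra curing time cannot remix it.

To correct this, let the precipitate form and dissolve before the reaction starts. Pipette 80 µL of 0.87 M K₂HPO₄ into 320 µL of 37.5% (w/v) peptide. Mix well for a minimum of 30 s, then hold the tube to the light and continue if you see flecks or haze. When it is fully transparent, add 400 µL of 7% oligomer in DMF, vortex for 5 s and transfer straight to the moulds.

Do not reduce the phosphate because the tube turns white, as the amines need the base to stay reactive. Moving phosphate to the end is also unwise, since the solid would then form in a mixture that is already reacting.

This remedy has had little testing across formulations. Confirm that your peptide clears, then check washed discs against organic-base controls for swollen modulus, water content and salt-corrected dry mass.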